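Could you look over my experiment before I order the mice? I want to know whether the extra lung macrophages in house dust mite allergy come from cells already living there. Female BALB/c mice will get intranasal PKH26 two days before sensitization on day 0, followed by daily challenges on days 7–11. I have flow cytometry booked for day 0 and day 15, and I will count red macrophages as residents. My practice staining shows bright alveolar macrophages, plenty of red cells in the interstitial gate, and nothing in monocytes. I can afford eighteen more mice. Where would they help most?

Put them in the challenge week. Dendritic cells can pick up PKH26 briefly during allergen exposure, so day 0, day 15 and saline controls could all look clean while missing it. Any red dendritic cells that enter a macrophage gate will be counted as residents.

1. Harvest on days 8 and 12. On each day, take four labeled allergic mice, four labeled saline mice and one allergic mouse without dye to set the autofluorescence threshold. These dates should span the macrophage surge and its decline.

2. Use one panel throughout, covering alveolar and interstitial macrophages, dendritic cells, monocytes, eosinophils and neutrophils. The last three can remain negative while dendritic cells turn red, so your clean monocytes do not settle the matter.

3. Separate macrophages from dendritic cells with CD64 and MerTK before viewing the dye. CD11c, CD11b and MHCII overlap too much. Include Siglec-F to help keep alveolar cells out of the interstitial gate.

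4. Report each population's positive count and its labeled fraction, meaning positive cells divided by all cells in that gate. Dendritic cell numbers may drop as challenges start, so you need both.

5. Use day 0 to measure starting efficiency in each macrophage compartment. Your red interstitial cells do not mean the dosing failed. Roughly four fifths of either gate may label, although alveolar contamination can contribute to the interstitial figure.

6. Compare later fractions with those baselines. More cells at a steady fraction suggests local division, which you can corroborate with Ki67. A decline suggests recruitment or dye dilution.

You pass if non-macrophages stay near control levels during challenge. If dendritic cells turn positive, see whether your result survives excluding them more strictly, and support residency with evidence beyond the dye. The evidence for this uptake is limited and its peak is unknown, so one negative day is inconclusive.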